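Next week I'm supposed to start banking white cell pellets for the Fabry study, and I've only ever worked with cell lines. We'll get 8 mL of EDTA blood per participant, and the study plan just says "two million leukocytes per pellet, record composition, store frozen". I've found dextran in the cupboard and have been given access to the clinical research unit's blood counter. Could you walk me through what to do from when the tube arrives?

Use dextran sedimentation, lyse the remaining red cells and freeze dry pellets. I'm assuming these are for alpha-galactosidase A activity, so confirm that with the assay lab. Work at containment level 2, ideally within four hours of collection.

- Invert the tube gently and run a whole blood count with differential. Then save plasma if lyso-Gb3 is wanted, replacing it with saline.
- Mix the blood with an equal volume of 3% dextran in saline. Check yours is around 500 kDa, as small dextrans work poorly.
- Stand it upright for 20 to 30 minutes at room temperature, collect the upper layer and spin at 400 g for 10 minutes.
- Loosen the pellet, add 5 mL cold water for 30 seconds, then 5 mL of 1.8% NaCl. Spin, and repeat if red, since haemoglobin distorts protein measurements.
- Wash twice in saline, resuspend in 2 mL and count total leukocytes.
- Aliquot two million cells per tube, spin at 1,000 g for five minutes, remove all liquid and freeze at −80°C.

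Expect roughly 8 to 15 pellets. Record composition from the final suspension, since processing changes it, by counting 400 cells on a stained cytospin or using flow cytometry. If the counter is peroxidase-based, like the ADVIA 120, use its baso channel total and ignore its differential on the suspension, even if unflagged. Isolation makes neutrophils release myeloperoxidase, so some read as monocytes. Check any counter against a haemocytometer, and validate other types against your slides before trusting their differential. Practise on volunteer blood this week, and log collection and freezing times and the differential method for every participant.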